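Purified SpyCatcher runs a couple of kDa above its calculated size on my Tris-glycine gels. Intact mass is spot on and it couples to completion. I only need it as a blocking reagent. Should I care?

No, you can go ahead and use it. SpyCatcher commonly runs a little above its calculated size, probably because it is small and acidic and binds SDS differently from the marker proteins. Prestained ladders can easily be off by that much too. The correct intact mass confirms that you made the right protein, and complete coupling shows that it does the job you need.

For blocking, I'd use a two- to threefold molar excess over the SpyTag you want to cap, with SpyCatcher at around 10 µM or more, for 30 to 60 minutes at room temperature in PBS or a similar buffer. That is generous for the faster 002 and 003 versions. If the tags are crowded on a particle or surface, allow a few hours or leave it overnight at 4 °C. Work out the molarity from the calculated mass, since the apparent size would make you underestimate the concentration.

Leftover SpyCatcher stays reactive, so remove it if anything SpyTagged goes in later. Washing is enough for beads and surfaces, and size exclusion works in solution when the blocked protein is much larger. If removal is awkward, you can quench it with a small excess of SpyTag peptide, provided free peptide won't interfere with the next step.

To confirm the block in a new setup, challenge a little of the blocked material with a SpyCatcher fusion of a different size or with a fluorescent label, alongside an unblocked control. Only the control should give the new product. Expect the conjugates to run slightly off their summed masses as well, because they are branched, and judge them against a lane of each starting protein.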